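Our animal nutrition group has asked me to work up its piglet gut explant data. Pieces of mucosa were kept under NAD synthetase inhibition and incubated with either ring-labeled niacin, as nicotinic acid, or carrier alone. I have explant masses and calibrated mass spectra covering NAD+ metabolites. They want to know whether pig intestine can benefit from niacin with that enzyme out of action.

I can't equate missing label with missing synthesis. BST1 could swap the marked ring off nicotinic acid riboside for tissue nicotinamide, sending unmarked nicotinamide riboside around the block.

I'll therefore take niacin-minus-carrier differences in NAD+ per gram, with confidence intervals, for total, marked and unmarked pools. A higher total means expansion. If unmarked NAD+ accounts for it, I'll propose exchange only if marked nicotinic acid riboside and unmarked nicotinamide riboside climb as well, since slower degradation could look similar. I'm extrapolating from sparse mouse evidence, so I should also check these explants for BST1.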